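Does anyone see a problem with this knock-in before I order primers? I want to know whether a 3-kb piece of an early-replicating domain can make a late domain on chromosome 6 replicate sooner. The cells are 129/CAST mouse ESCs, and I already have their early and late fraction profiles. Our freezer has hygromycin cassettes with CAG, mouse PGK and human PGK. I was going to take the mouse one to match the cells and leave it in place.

Take the human PGK tube, and sequence it to be sure of what it holds. Matching the species sounds sensible, but mouse PGK can pull a silent late domain earlier without help from your fragment. CAG can pull it further. Transcriptional elongation is the likely reason, although the mechanism is unsettled. Human PGK usually has no detectable effect and still gets you resistant colonies.

Give it a short, terminated transcript. Even human PGK can advance replication if it ends up driving a long gene, so look at what lies downstream.

Target one allele, and build a matching line without the 3-kb piece. The promoter ranking rests on a single locus, and this control tells you whether your site behaves similarly.

With biological replicates, obtain T = log2(early/late) for each allele in 50-kb windows, then calculate:

Advance = (T targeted − T homolog) in the clone − (the same difference) in parental cells.

Examine both individual windows and the domain mean. If the control moves beyond replicate scatter, redesign or excise the marker. Check both lines for readthrough with allele-resolved nascent RNA sequencing, and if your piece boosts transcription, remove the marker before claiming an independent effect.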